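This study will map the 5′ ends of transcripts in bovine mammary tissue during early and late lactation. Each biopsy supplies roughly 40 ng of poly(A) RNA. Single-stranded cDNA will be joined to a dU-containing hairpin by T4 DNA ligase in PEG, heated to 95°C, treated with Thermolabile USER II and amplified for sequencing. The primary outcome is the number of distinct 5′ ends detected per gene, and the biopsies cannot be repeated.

Because the hairpins reach the cleavage step in a heat-inactivated ligase and PEG mixture, direct digestion would leave roughly 90% of them closed, and uncommon ends could be scored as absent. All samples will therefore be purified first. Sacrificing about a tenth on the column should yield around eightfold more opened template.

**Preparation.** The adapter will carry dU in its stem, the more readily cleaved location. Each 20 µL ligation will be diluted to 50 µL, purified on RNA Clean & Concentrator, and eluted in 16 µL water. Digestion will use 2 µL of 10× CutSmart and 2 µL of USER II (1 U/µL) at 37°C for 15 minutes. A second column and cycle titration will follow.

**Quality control.** A fixed-length mimic will undergo every step, including heating. Cleavage will be reported as one minus the ratio of intact ligated band intensities in equally loaded treated and untreated denaturing gel lanes. Free adapter is unsuitable as a control because it cuts well in ligation buffer. Trace recovery is uncertain and will be measured independently.

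**Comparison.** Ends will be counted at matched sequencing depth once these checks are satisfactory.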